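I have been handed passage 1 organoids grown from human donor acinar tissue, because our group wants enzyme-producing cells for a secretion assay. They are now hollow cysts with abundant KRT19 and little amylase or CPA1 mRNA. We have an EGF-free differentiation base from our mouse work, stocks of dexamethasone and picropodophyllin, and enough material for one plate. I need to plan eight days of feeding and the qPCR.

My instinct is to leave dexamethasone in throughout and finish with picropodophyllin. In mouse organoids, though, both initiate the acinar program and later hinder it, so that plan would blunt the final enzyme rise. Human cells are untested, which means my plate has to test the timing.

I'll give my main group 10 µM dexamethasone plus 0.2 µM picropodophyllin at the day 0 and day 2 feeds. It gets complete changes into plain base on days 4 and 6. Alongside it I need base-only wells, continuously treated wells, and two pulsed groups that each get one drug back for days 4–8.

I'll collect RNA on days 0, 4 and 8. Taking ΔCt as target minus reference Ct, my day 8 gain from withdrawing each drug is 2^(ΔCt of add-back − ΔCt of pulse). Anything reliably above 1 favors removal.

I must judge by pancreatic amylase and CPA1, since ductal and proliferation markers can fall while maturation is held back. Even in mice recovery is incomplete, so I'll check stimulated secretion and repeat with other donors before promising anything.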